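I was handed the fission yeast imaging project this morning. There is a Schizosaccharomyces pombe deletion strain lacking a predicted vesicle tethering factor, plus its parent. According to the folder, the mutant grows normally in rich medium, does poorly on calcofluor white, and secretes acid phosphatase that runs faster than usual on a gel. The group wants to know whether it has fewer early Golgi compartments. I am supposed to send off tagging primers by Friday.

Ordinarily I would tag Anp1 and count dots, but Anp1 belongs to the very machinery that looks impaired here. The gel suggests underglycosylation, and the calcofluor result suggests a wall defect. A bulky tag could weaken mannosylation further and leave me with no strain, however well the untagged mutant grows.

Getting a strain could be more misleading. Anp1 stays in the Golgi by being carried backward repeatedly. If the missing tether disrupts that, I could see fewer dots with no loss of compartments, and a tiny tag would do no better.

So the marker has to be settled before Friday. With the defects listed, I can cross off Anp1, its mannosyltransferase partners and the GDP-mannose transporter that feeds them. Then I'll search our stocks for an unrelated Golgi protein that someone has already tagged in this mutant. Yol107w fills that role in budding yeast ecm9Δ, but I can't assume that a counterpart would work in pombe.

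I'll transform parent and mutant on the same day, adding a locus that we tag routinely as a control. If the only empty plate is my candidate in the mutant, I'll suspect a genetic interaction and take the next candidate. A lone colony won't reassure me, since it could hold a suppressor or a clipped tag. To claim lethality, I would need to tag a heterozygous diploid and dissect tetrads.

Once I have strains, I'll check overlap with Anp1 in the parent, where tagging it is routine. In both backgrounds I'll compare my marker with a late Golgi protein, and measure total signal and signal in dots. Only then will I count. Finally, I'll put the gene back and see whether any difference disappears.

The tagging worry comes from a single deletion in another species, so I don't know that Anp1 would fail here. I still couldn't interpret a low count with it.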